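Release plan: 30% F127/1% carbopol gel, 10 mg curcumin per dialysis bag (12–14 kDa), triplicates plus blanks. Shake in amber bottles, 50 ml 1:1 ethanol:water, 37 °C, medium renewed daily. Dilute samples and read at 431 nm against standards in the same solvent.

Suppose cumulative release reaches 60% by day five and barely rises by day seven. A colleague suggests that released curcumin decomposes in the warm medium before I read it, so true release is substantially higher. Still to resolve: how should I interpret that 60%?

Let's put the sample beside its standard. They share a solvent and wavelength, but the sample has spent up to a day at 37 °C, so any decomposition would not cancel against fresh standards. How much would we need? To read 60% when everything had been released, we would have to lose 40% before measurement. With curcumin arriving steadily between daily changes, that requires a half-life of roughly 15 hours.

Curcumin can disappear that quickly in neutral or alkaline aqueous buffer, or under strong light. Here we have half ethanol, which stabilises it considerably, no alkaline buffer and amber bottles. Each portion also waits a day at most, so we would expect a modest loss, roughly a few percent. And losing a fixed fraction of each day's release would scale the curve down without making it flatten. If substantial curcumin were still emerging on days six and seven, we would see it.

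What else differs? The samples may contain some F127 or other small gel components that the standards lack. Blank gels account for their absorbance, while half ethanol and subsequent dilution leave little scope for micelles to alter curcumin's spectrum. We should also ask whether the medium could be limiting release. Even the entire dose would give only 0.2 mg/ml, and fresh solvent restores the gradient daily, so saturation cannot explain a plateau with nearly empty medium.

We should therefore read the 60% as about 6 mg released through the bag, with little further release under these conditions, provided we sum every daily collection and correct for dilution. Decomposition in the medium is unlikely to make the true figure substantially higher. The remainder is most likely in the bag contents or membrane, and extracting both would check that balance. The figure describes release into ethanol and water, so it does not directly predict release in the body.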